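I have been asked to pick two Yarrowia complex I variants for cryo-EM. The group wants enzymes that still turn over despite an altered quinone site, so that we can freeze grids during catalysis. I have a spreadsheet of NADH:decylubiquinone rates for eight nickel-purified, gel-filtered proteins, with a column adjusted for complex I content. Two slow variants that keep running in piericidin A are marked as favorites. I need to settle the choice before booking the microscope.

Slow, inhibitor-insensitive rates can come from NDH2, the alternative dehydrogenase that sometimes follows complex I through both columns. I could end up imaging two dead enzymes. Before choosing, I will retest all eight and wild type using 200 µM deamino-NADH, which essentially only complex I consumes, with and without 1 µM piericidin. Inhibited wild type will set my baseline. I will shortlist only variants whose deamino-NADH rates clearly exceed it before any content adjustment, because dividing background by low content would create apparent turnover.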